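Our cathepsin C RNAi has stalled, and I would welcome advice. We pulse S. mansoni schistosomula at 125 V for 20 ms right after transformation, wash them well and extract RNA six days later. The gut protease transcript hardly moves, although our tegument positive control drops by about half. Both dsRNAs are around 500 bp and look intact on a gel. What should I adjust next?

Most people would raise the voltage, but first restore the exposure that your wash cuts short. Fresh schistosomula appear to ingest dsRNA almost at once, and most silencing comes from leaving them in it. Halved tegument transcripts and nearly untouched gut transcripts are what a pulse alone tends to produce.

Put unpulsed worms in 30 µg/ml dsRNA for all six days, and expect both targets to fall by over three quarters. Not every laboratory sees this pattern, so split your next batch between this treatment and your present one, with irrelevant-dsRNA controls for both.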